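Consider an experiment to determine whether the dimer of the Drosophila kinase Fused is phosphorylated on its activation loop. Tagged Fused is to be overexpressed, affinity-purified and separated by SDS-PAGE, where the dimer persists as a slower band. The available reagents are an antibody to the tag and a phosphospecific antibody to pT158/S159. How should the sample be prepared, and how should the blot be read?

An ordinary Western blot of the intact sample answers this question.

SDS-resistant bands do sometimes need extra preparation. The Fused dimer gives no signal for SUMO or pS482 even though it carries both, because assembly prevents antibody recognition. To examine those modifications, one isolates the dimer and converts it to monomers by days of cold incubation in 2× SDS loading buffer. The masking is selective, however, and the antibody in this experiment is directed against pT158/S159. It recognizes the intact dimer, so taking the dimer apart would cost time and material for no benefit.

The procedure is the standard one.

1. Purify the tagged protein, keeping it cold and including phosphatase inhibitors.
2. Add SDS loading buffer and prepare the sample in the routine way.
3. Load equal amounts in duplicate lanes, with size markers beside each.
4. Run the gel and transfer under conditions suitable for large proteins.
5. Block the membrane, then probe one lane for the tag and the other for pT158/S159.
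6. Wash, apply the secondary antibodies and take an unsaturated image.
7. Locate the dimer from the tag signal and the markers, and examine the same position on the phosphospecific blot.

A specific pT158/S159 signal at that position shows that the dimer is phosphorylated on its activation loop. The gel has already separated dimer from monomer, so the signal can be assigned to the dimer without excising anything. The conclusion concerns the activation loop alone, which is all that the experiment asks about. Run the blot as usual and read the answer directly from the dimer band.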